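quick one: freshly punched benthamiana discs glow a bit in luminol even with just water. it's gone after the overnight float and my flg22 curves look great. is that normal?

Yes, that's normal. Punching wounds the cells around the rim, and they release reactive oxygen species that light up luminol without any elicitor. The overnight float lets that wound response fade, so a quiet baseline the next day and good flg22 curves mean your prep is working.

Carry on as you are, with a few water wells on each plate. Just be gentle when you swap the float water for assay mix, since jabbing a disc with the tip can bring the glow back.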